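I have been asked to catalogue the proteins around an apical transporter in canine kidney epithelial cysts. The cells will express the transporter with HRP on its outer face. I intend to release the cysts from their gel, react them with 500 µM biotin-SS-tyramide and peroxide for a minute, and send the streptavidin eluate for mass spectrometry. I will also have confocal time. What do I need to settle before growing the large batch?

Above all, I need to see where the biotin lands. In Drosophila follicle cells, this recipe puts most of it on the basement membrane even when the bait is apical. My cysts also have matrix on the side opposite the bait. If they behave similarly, I could list matrix proteins as neighbours of a transporter a whole cell away. Blank controls would not warn me, since they are blank in the fly tissue too.

The effect is known for overexpressed HRP membrane baits in that one epithelium, so for cysts it is something to check. In dissected egg chambers, dropping to 10 µM or stopping at 15 seconds brings the label to an apical bait, while 50 µM is still too much. That gives me a sensible range for a pilot.

First, I will prepare cysts exactly as I would for the pull-down and give them 30 minutes in substrate. Using 1 mM hydrogen peroxide, I will react separate portions at 500, 50 and 10 µM for one minute, and quench another 500 µM portion at 15 seconds. I will run samples without enzyme and without substrate alongside.

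Next, I will stain the transporter and biotin together and collect stacks from lumen to outer matrix. No pixels should saturate, or I could underestimate how much brighter one surface is than the other.

Then I will read the controls and deal with any signal in them. Once they are clean, I will look for a condition with most biotin at the transporter. A dim apical ring inside a bright shell fails. If everything fails, I will go gentler or look for misplaced HRP.

An improvement would not tell me whether wandering radicals or stray enzyme had produced the distant label, nor would it promise a good protein yield. I will keep 500 µM for a minute if it labels the transporter and little else. Otherwise, the large batch gets a milder condition that passes.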